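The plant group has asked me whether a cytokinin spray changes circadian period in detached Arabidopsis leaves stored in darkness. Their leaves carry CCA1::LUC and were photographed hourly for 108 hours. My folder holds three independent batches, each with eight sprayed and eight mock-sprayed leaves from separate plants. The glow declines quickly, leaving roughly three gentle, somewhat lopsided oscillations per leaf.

With so few oscillations, a change of shape can pass for a change of period. If the spray alters how the glow fades, troughs might creep earlier while falling edges slip later. I could get convincing shortening or convincing lengthening depending on what I timed, and more leaves would not remove a bias they all share. My main job is to learn whether the direction survives a change of estimator.

First I will clear spikes, drop the opening 12 hours, subtract a centered 24-hour running mean and apply three-hour smoothing. That leaves hours 24 to 96 as my common window.

I also need to know whether the leaves are rhythmic, especially the mock group. I will take an exponential trend out of the raw signals, test the circadian spectral peak against a background proportional to 1/frequency², and record the proportion passing in each group.

Each leaf then gets five columns. One holds τ from y = A·exp(−kt)·cos(2πt/τ + φ). The others hold the mean intervals between successive peaks, troughs, rising mean-crossings and falling mean-crossings. Another sine-based program would add little, as it assumes the same shape. I will plot each leaf's coefficient of variation across the columns (standard deviation divided by mean) by group. Values near 10% would concern me more than a few percent, though only as a rough guide.

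Every column gets its own comparison of group means, with 10,000 label shuffles within batches and Bonferroni adjustment. I will show all five results. If they point one way, I give that direction and the span of sizes, even where some are not significant. One effect alone is provisional. If significant results oppose each other, I report that the direction depends on the method and remains unresolved.

The evidence for such reversals is narrow, and I do not know whether these leaves will show one. A second reporter, such as TOC1::LUC, would test whatever I conclude.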